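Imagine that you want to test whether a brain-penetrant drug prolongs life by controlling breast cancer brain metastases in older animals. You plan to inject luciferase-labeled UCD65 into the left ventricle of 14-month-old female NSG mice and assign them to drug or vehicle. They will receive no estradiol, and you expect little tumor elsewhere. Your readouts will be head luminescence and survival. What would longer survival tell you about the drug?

On its own, it would not tell you that the drug worked in the brain. We think of UCD65 as needing estradiol because the hormone drives its metastasis in young mice. Put those cells into aged NSG mice, however, and they grow without a supplement, even if you remove the ovaries. Nearly every animal develops disease outside the brain, and about four in five develop it inside.

So a treated mouse might live longer because its body tumors shrank. Equally, a drug could control brain lesions and show no survival benefit, because systemic disease forces you to euthanize the animal anyway. You will also lose about a third of the cohort to old age.

Design for all of that. Inject about 20 per arm for every ten survivors you need with brain disease in the absence of treatment. Measure head and body separately against tumor-free background, include systemic burden among your humane endpoints, and record why each animal leaves the study. Then judge the brain effect from head signal and blinded lesion counts at a common time point, with body burden reported alongside.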